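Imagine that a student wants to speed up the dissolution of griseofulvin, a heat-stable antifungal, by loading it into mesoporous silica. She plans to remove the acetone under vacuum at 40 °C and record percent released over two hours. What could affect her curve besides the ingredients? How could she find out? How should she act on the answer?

Release curves from drug-loaded silica can depend on how the solvent was evaporated.

1. What else matters? Cool vacuum evaporation can give slower release than atmospheric boiling, though griseofulvin needs its own test.
2. How does she test it? She splits one suspension between those methods, dries both alike, and measures dissolution in triplicate. She calculates f2 = 50 log10[100/√(1 + D)], where D averages the squared differences in percent released.
3. What follows? If boiling is faster with f2 below 50, she adopts it and retests release and crystallinity after storage. Otherwise, she stays cool and varies solvent or loading.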